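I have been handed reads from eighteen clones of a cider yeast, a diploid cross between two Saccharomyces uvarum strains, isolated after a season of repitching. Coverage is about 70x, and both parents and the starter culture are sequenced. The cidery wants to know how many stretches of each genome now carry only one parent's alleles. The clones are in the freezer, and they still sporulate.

My instinct is to count every homozygous run, but neighboring SNPs share reads, so two or three can be miscalled together despite good depth, unique mapping and indel realignment. I will count only runs of at least ten SNPs, measured before merging, and leave shorter ones out unless independently confirmed.

Ten rests on limited evidence from another yeast, so I need to calibrate it. I will sequence all four spores of a tetrad from several clones. Real tracts segregate 4:0, while false ones usually segregate 2:2. My final cutoff will be the smallest SNP count at and above which the spores contradict nothing.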